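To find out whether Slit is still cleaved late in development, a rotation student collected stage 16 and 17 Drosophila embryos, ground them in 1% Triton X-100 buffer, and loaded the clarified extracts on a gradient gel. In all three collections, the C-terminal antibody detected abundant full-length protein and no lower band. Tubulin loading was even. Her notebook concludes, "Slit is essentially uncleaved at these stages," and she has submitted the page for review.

Withhold that conclusion until you have probed the other end of Slit and tested fragment recovery. Replicates and even tubulin cannot show whether a fragment was lost in every clarifying spin.

Begin with the extracts you have. An N-terminal band around 150 kDa would indicate cleavage. Then reexamine the C-terminal blot at both 80 and 40 kDa. The larger band can be obvious in 0.5% NP-40 without collagenase, while in 1% Triton the fragment can be elusive, turning up at the smaller size once cells are digested. This difference between labs is unexplained, and the buffers have not been compared directly, so see what happens at your own bench. A true 80 kDa fragment should almost disappear in amontillado protease mutants.

If both positions are blank, put about 75 embryos in 500 µL of M3 medium and give them roughly six strokes with a loose Dounce pestle, avoiding any twist. Blot the medium to find a stroke count that frees full-length Slit but no tubulin. Collect the cells at 4,000 × g for five minutes and probe the medium for fragments, using a cutoff comfortably below 40 kDa if you concentrate it.

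After a PBS wash, take the cells up in 20 µL of PBS. Give them 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, with an enzyme-free sample alongside. Separate at 4,000 × g for seven minutes and blot both supernatant and lysed pellet. Also try hot SDS on the Triton-insoluble material, and confirm that the enzyme cannot make the fragment from soluble full-length Slit.

A band that requires digestion would suggest matrix retention, without telling you the fraction retained or ruling out degradation. Meanwhile, amend the notebook to read: "We detected full-length Slit but no C-terminal fragment near 40 or 80 kDa in these extracts. Recovery was untested, so the extent of cleavage is unknown."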